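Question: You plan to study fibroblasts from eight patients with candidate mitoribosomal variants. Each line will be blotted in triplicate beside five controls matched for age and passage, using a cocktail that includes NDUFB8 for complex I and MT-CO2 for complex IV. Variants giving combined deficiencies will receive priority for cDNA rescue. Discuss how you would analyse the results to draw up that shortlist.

Model answer: Ordinary variation among fibroblast lines is the obvious concern, but five matched controls and triplicate blots provide a reasonable range for comparison.

The weaker point is that the shortlist concerns working assemblies, while the data describe one ingredient of each. Where success has several requirements, a sign that one has been met tends to overstate it. Lettuce strongly expressing the red reporter RUBY illustrates this, since it can grow well and bear yellow pollen while being nearly unable to fertilise itself.

Here the MT-CO2 band is the pollen, and complex IV activity is the seed. A line with low NDUFB8 and normal MT-CO2 would be classed as having isolated complex I deficiency, and a pathogenic variant could lose its place. More replicates would only make that mistake look more secure.

MT-CO2 can remain at control levels in mitoribosomal disease despite true complex IV deficiency. Residual translation may be enough to sustain a long-lived protein, but this is untested, and the frequency is unknown. The analysis therefore needs two more inputs for every line, namely enzyme activities and a separate blot for nuclear-encoded COX4. I would score complex IV as deficient when activity is below the reference range, and as reduced in abundance when either marker is reproducibly below the controls. With only a normal MT-CO2 band, I would score it as undetermined and keep the variant under consideration.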